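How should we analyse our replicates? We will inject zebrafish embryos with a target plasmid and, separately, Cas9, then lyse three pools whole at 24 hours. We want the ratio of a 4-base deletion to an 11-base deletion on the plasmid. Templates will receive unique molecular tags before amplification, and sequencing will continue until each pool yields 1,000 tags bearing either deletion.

PCR bias is the usual worry, but counting tags deals with that. Your lysates do, however, merge affected and unaffected molecules, and merging makes a concentrated effect seem faint and widespread. Hiding a demonstration similarly makes a minority of people copy its failures, for reasons unknown, which an average misrepresents as everyone forgetting a little.

Cytoplasmic plasmid probably remains unedited, so your overall indel percentage may well be low. To measure efficiency, you would purify nuclei through sucrose and use about twice the genomic Cas9 dose.

Your quantity, though, compares two edited products. Intact copies enter neither count, and your stopping rule secures enough of the informative ones. Keep the whole-embryo lysates, calculate one ratio per pool, and report the mean and spread of the three log ratios.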